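The point of a fly heart driver is to disturb the heart alone. I read that silencing calcium entry genes with 4xhand-GAL4 spoils the wings too, probably because it also works in their accessory pumps. The resulting early deaths get charged to the heart.

Bacterial typing has a similar weakness. Bought mice may harbour Staphylococcus aureus that matches an experimental strain at the seven genes routinely checked, so positive cultures appear even when the introduced strain is gone. In both cases, something unsurveyed answers to the target's label.

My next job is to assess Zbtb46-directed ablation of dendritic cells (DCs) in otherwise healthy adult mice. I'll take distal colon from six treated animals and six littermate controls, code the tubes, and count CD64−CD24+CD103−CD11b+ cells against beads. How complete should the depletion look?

I'm judging disappearance by a label, and anything else bearing it will hide the loss. My version of the resident bacteria is a colonic macrophage that lacks CD64 and falls inside this gate. Ablation should cut the DCs by half or more while largely sparing these macrophages. Depletion will look weaker than it is, and I might invent a resistant DC subset.

In controls, some 30% of the gate should be CD14+, but I can't subtract that, as it includes real DCs. Excluding CD14 would hide their fate too. I'll stain every mouse for CD14 and CD26, calculate depletion from the two CD26+ populations, and tally CD14+CD26− macrophages separately.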